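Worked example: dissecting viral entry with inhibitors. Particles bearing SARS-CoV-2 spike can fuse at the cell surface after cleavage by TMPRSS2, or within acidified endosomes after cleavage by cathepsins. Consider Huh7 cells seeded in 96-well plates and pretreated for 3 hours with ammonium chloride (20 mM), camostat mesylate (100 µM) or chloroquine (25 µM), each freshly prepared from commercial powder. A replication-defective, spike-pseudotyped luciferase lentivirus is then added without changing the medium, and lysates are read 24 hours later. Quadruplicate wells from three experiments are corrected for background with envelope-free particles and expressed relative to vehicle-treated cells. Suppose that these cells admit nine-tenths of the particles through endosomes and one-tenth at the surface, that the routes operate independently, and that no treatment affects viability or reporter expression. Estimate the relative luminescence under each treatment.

I start with what each drug removes. Ammonium chloride and chloroquine are weak bases that raise endosomal pH and suppress cathepsin-dependent entry, while camostat inhibits TMPRSS2. Because the routes are independent, particles denied one do not add to the other, so the signal should reflect whichever route remains.

Would the blocks last long enough? Ammonium chloride's effect reverses within minutes of washout, but the medium is never changed, so both bases remain present throughout entry at doses that should act strongly. Camostat is hydrolysed in serum-containing medium over hours, but its first metabolite is also active and 100 µM is a large excess. Incomplete inhibition would matter most for the bases: if 5% of endosomal entry escaped, the reading would be about 15% instead of 10%. That would leave the interpretation intact.

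Next I ask what else differs between treated and vehicle wells. Viability and reporter expression are stipulated to be equal. Ammonium chloride adds roughly 40 mOsm, far short of the hypertonicity used to block endocytosis. Reading at 24 hours is early for a lentivirus, but the lower expression is shared by all wells and should cancel in the ratio. Background, including any luciferase carried in with the particles, is additive and would not cancel on division, which is why the envelope-free subtraction matters. Those particles may not match the background exactly, but the mismatch would need to reach several percent of the vehicle signal to shift my estimates appreciably, which is unlikely with a reasonably infectious stock.

Taking vehicle as 100%, I expect about 10% luminescence with ammonium chloride, about 90% with camostat and about 10% with chloroquine. The two bases may read slightly higher if their block is incomplete.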